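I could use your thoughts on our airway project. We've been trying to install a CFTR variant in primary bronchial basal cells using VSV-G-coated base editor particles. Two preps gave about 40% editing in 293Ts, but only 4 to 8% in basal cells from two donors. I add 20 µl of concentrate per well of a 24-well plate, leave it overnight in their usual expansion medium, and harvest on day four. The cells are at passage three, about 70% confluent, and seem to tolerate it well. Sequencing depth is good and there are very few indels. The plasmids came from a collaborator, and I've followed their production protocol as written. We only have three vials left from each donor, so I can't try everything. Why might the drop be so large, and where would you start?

My best bet is that too little editor is getting in. Primary basal cells generally take up VSV-G particles less readily than 293Ts, and 40% in 293Ts suggests modest potency to begin with. Less likely, the CFTR site is harder to edit in basal cells, where the gene is barely expressed.

Before thawing anything, titrate the concentrate on 293Ts. Strong preps often saturate with a few microliters. If editing is still climbing at 20 µl, concentrate further, avoid refreezing, and compare with an aliquot from your collaborator. An early plateau at 40% points instead to the guide, the editor or underloaded particles, so check Cas9 relative to capsid against a potent prep. If loading is low and yours is an MLV Gag fusion, especially a cytosine editor, native Gag codons may be limiting its production. In that case, test a version with human-optimized Gag codons alongside the original in 293Ts.

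Then thaw one vial, expand with 5 to 10 µM Y-27632, and refreeze some. Seed about 10,000 cells per 96-well and add 2, 6 or 20 µl in 100 µl total while plating, which raises the dose per cell. Test each with and without spinning at 800 × g for an hour. Include particles carrying a proven control guide, plus a VSV-G GFP lentivirus.

If editing rises with dose or spinning, scale that condition. Poor GFP suggests an entry problem, so try adding another envelope such as BaEV. Good editing only at the control site means changing the guide or editor. If everything stays low, electroporate editor mRNA with a chemically modified guide, which works well in basal cells.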